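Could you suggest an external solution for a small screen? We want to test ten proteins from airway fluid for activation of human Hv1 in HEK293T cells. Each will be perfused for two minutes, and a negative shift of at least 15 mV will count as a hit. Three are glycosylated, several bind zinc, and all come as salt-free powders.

The zinc binders may tempt you to equalise conditions by putting a chelator everywhere. Your hits would then be scored against a background with activity of its own, and whatever that background has already accomplished cannot be credited to a candidate.

Tests of light-driven antibacterial coatings suffer from similar accounting. The uncoated plastic control can itself remove bacteria, probably by trapping them on its surface, so subtracting it makes the coating look worse than it is.

In your cells, 1 mM EGTA or EDTA shifts activation by about −40 mV. Even albumin, normally good for about −45 mV, would miss your threshold in EGTA, probably because gating has saturated. Your candidates might too.

Screen in chelator-free 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, with 500 µM albumin as a positive control. Test EGTA separately, with and without each protein. Then sort direct activators from metal scavengers using H140A, a channel with low zinc affinity, and FRET or single-molecule colocalization.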